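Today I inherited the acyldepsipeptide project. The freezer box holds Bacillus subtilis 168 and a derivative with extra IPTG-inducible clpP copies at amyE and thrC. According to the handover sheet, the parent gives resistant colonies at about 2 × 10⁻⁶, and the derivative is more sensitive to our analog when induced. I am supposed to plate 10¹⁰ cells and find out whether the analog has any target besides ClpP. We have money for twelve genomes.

I need a realistic colony count first. Cubing the frequency predicts empty plates, but that assumes each good copy keeps killing regardless of the others. ClpP works as two stacked rings, and a subunit with a commonplace assembly defect can tie up wild-type partners in inactive mixed rings. One hit could be enough. I should therefore assume the parent's frequency, which means 10¹⁰ × 2 × 10⁻⁶, or 20,000 colonies. The extra sensitivity tells me the inserts work, but says nothing about masking.

I also cannot count three genes as three equal shares. The native promoter responds to stress, and the drug can drive it far beyond both inserts. I will blot ClpP in both strains with no additions, IPTG alone, analog alone, and both, then estimate the contributions under drug.

For the pilot, I will spread 2 × 10⁷ cells per plate from independent cultures of each strain, expecting about 40 colonies.

Next I will measure minimal inhibitory concentrations across a broad dilution series. About 10⁴ cells per well keeps me well below the 500,000 at which I would expect a preexisting mutant. Highly resistant isolates will be my candidates for native-locus changes. Moderately resistant ones may simply have a damaged insert, so I must not call them second-target mutants.

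I will amplify and sequence all three loci separately, including promoters, from each class. The genome money is only for isolates with everything intact, and it may go unspent.

To check dominance, I will hold purified wild-type ClpP constant and assay activation with one, two, and four equivalents of a variant, using an unrelated protein as the control. Different tags and native-gel immunoblots will show whether they coassemble.

The evidence for all this is slim, and I cannot predict how mutations will divide among loci. If my pilot frequencies match, I will propose a redesign before the big plating. Balanced expression might help, but it is unproven, and weak copies can still yield resistance.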